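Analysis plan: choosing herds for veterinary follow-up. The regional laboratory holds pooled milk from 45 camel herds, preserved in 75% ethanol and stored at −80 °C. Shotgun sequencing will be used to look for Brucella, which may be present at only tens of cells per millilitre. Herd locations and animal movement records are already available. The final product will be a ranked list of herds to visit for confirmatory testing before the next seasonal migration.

A ranking built on total DNA could place infected herds last, because camel reads would swamp the target. We will therefore remove host DNA with HostZERO before bead beating, after pelleting the milk and thoroughly removing the ethanol. This preservation can leave enough bacterial DNA protected for detection at tens of cells per millilitre. Since supporting evidence is limited, we will first compare depleted and undepleted portions of unspiked milk and milk spiked before preservation. Ranking will proceed only if depletion raises target reads per million clearly above unspiked milk and kit blanks.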